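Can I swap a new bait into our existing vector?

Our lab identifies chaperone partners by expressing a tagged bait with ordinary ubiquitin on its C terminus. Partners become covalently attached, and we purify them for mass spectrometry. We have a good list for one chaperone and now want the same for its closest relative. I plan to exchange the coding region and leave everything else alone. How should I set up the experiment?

Change lysine 48 of the fused ubiquitin to arginine (K48R) first. Wild-type ubiquitin can serve one bait well and leave its close relative with essentially no hits, so your earlier success offers little assurance. The likely explanation is that lysine 48 seeds chains that deliver the bait and its attached partners to the proteasome. That mechanism is inferred, and the evidence covers few baits in one cell line.

1. Build both chaperones with K48R, including the one that already works. Otherwise, a ubiquitin difference could pass for specificity.
2. Make matching controls without ubiquitin's final two glycines (ΔGG), and a ubiquitin-only control.
3. Check by blot that active baits form conjugate ladders and ΔGG baits do not.
4. Purify about twelve active and twelve ΔGG samples per bait under denaturing conditions.
5. Normalize to recovered bait, impute missing values from the lowest 5% of intensities, and divide mean active intensity by mean ΔGG intensity.
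6. Get p-values from 1,000 label shuffles, apply a 5% false discovery rate, and remove ubiquitin-only hits.

Follow up partners that recur in independent experiments.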